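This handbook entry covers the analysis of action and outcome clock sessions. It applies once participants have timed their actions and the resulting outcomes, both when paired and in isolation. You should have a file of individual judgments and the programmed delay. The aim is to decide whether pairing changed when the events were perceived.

1. Keep every trial, timed from the action. Means cannot separate binding from wrong-event reports, which shift each inward by about error rate × delay.
2. Fix each person's normal densities fA and fO from baseline, adding the delay for outcomes. This supplies the null.
3. Fit (1 − p)fA + p·fO to action reports, and the reverse to outcomes, to estimate their shared error rate p.
4. Compare individual AICs with the null and with causal-inference models, which integrate signals that seem causally linked. A perceptual interpretation needs to beat both alternatives.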